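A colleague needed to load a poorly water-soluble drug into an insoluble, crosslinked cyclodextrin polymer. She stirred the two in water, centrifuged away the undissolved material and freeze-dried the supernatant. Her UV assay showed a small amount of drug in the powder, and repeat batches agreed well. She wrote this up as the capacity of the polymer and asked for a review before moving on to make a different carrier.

Low, repeatable values like these can arise from the procedure itself. Water dissolves very little of the drug, and probably only dissolved molecules can enter the network. Keeping the supernatant then discards any loaded particles that sediment. Water does favour binding in cyclodextrin cavities, but a nanosponge also has spaces between its crosslinks, and a plentiful supply of dissolved drug appears to matter more. Soaking in concentrated ethanolic drug and collecting the solid can give about ten times the loading.

Before replacing the carrier, she should do the following.

1. Find a volatile solvent that dissolves the drug completely without dissolving the polymer, beginning with absolute ethanol.
2. Try a pinch of polymer in it. Carbonate networks are a good first choice, while pyromellitic ester networks can turn sticky.
3. Stir 10 mg/mL drug with 5 mg/mL carrier for 48 hours in the dark at room temperature.
4. Filter, and dry the solid for about three days at 25 °C. Roughly nine tenths of the drug will stay in the filtrate.
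5. Run water and 50% ethanol alongside, collecting the same fraction so that only the solvent differs.
6. Extract 20 mg of each product in 10 mL of a good drug solvent, such as ethyl acetate, with an hour of sonication and overnight stirring. Assay by UV and report 100 × drug mass / carrier mass, naming the denominator.
7. Compare the product with a physical mixture of equal composition, because extraction also counts surface deposits. Look for no crystals by electron microscopy, shifted or masked infrared bands, broadened drug signals in solid-state NMR and release without an initial burst.

Support for this approach is narrow and the mechanism is unconfirmed, so her measured loadings should decide the solvent for each drug. The advice does not cover water-soluble drugs or soluble, uncrosslinked cyclodextrins.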